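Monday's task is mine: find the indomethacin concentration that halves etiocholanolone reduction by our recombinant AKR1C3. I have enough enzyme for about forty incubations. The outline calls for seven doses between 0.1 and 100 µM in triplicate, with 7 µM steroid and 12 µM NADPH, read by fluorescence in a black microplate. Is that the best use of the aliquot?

I would spend the enzyme and get no answer. In this very assay, some enzyme-free wells lose fluorescence faster than the reactions, especially at high indomethacin, so subtracting blanks leaves no usable inhibition curve.

I need the product, 5β-androstane-3α,17β-diol, measured by gas chromatography–mass spectrometry. Keeping blanks and solvent-matched uninhibited controls, I will quench with cold acetonitrile while formation is linear, add methyltestosterone as internal standard, extract and silylate. Then I will quantify against standards and fit percent activity against log dose. The aliquot goes to that experiment.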